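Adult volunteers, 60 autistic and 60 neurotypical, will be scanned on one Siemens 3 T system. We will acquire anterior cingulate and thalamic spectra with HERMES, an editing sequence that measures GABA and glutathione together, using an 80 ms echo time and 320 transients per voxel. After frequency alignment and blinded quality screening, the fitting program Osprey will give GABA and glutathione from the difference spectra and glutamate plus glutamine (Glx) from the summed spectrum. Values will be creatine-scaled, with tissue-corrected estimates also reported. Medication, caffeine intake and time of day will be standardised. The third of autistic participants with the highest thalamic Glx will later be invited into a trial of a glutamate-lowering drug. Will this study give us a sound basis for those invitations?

Choosing the top third requires ranking individuals correctly, which demands more than comparing two groups of sixty. Errors that average out in a group mean can still move a person across the cutoff, so I need to know what else could make one thalamic Glx value high.

HERMES is tuned for GABA and glutathione. By 80 ms, the coupled glutamate and glutamine signals have lost intensity and changed shape, and their size depends on transverse relaxation. The thalamus tends to give broad lines, making overlapping signals harder to separate. The GABA editing pulse near 1.9 ppm also touches Glx resonances near 2.1 ppm in half the transients, so the sum is not an unedited spectrum. Osprey can model the nominal pulse, but drift or movement changes its actual effect, and later frequency alignment cannot undo that. Having 320 transients reduces random noise while leaving these personal biases intact, so a clean fit could still misrank someone, although results on how well summed-spectrum Glx ranks people differ between labs.

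Low creatine would also raise the ratio, and differences in grey matter content would shift it, but the tissue-corrected estimates should expose both. A single scanner and standardised medication, caffeine and timing deal with much of the remaining outside variation. None of this, however, shows that summed-spectrum Glx tracks a person's true level.

How much might that matter? If, for illustration, half the variance between people were measurement error or daily fluctuation, measured and stable values would correlate at about 0.7. Roughly seven of the twenty invited would then not belong in the top third. The group's Glx would also tend to fall on rescanning without any drug.

As it stands, I would not rely on this measure for invitations, and I think the risk of substantial misranking is considerable. Keep HERMES for GABA and glutathione, but add a short echo time, unedited thalamic acquisition, which takes only a few minutes, and rank on that. Repeat it on another day to confirm high values before inviting anyone.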